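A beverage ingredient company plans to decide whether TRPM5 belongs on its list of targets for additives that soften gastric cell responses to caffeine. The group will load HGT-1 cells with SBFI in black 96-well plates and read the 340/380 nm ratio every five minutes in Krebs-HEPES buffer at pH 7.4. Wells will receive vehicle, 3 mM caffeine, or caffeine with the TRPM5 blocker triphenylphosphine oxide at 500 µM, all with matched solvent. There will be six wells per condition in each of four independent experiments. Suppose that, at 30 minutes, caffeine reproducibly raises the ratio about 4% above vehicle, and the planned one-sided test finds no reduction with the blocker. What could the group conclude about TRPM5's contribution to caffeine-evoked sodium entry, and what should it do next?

It's tempting to cross TRPM5 off, but let's consider what else would give us this result. SBFI reports sodium concentration, the balance of entry and removal by the sodium pump. TRPM5 responds to calcium and desensitizes, so an early contribution could have been pumped away by 30 minutes. Our earlier readings may help there.

Could we have used too little blocker? That's unlikely, since triphenylphosphine oxide half-inhibits TRPM5 in the low tens of micromolar. Too much is the greater worry. At 500 µM we can't assume selectivity, and if it slows sodium extrusion, disturbs calcium or stresses the cells, it could raise the ratio enough to hide real inhibition. Matched solvent rules out a vehicle difference, but without blocker-only wells we can't see this cancellation.

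Is the 4% just noise? Its reproducibility argues against that, though it needn't all be sodium, because caffeine could affect the dye directly or through cell pH. And with four independent experiments, we could easily miss partial inhibition of so small a signal. The one-sided test also returns the same verdict whether the blocker does nothing or pushes the ratio up, so we should look at the difference and its two-sided confidence interval.

We could therefore conclude only that 500 µM blocker didn't detectably lower the 30-minute ratio. TRPM5's contribution would remain unresolved, and we should keep it on the list provisionally.

Next, we should run 0, 10, 30, 100 and 500 µM blocker, each with and without caffeine, reading as rapidly as practical over the first few minutes and continuing to 30. We'd measure each caffeine response against its own blocker-only control. As one precaution, we should add caffeine to cells with sodium and pH clamped by ionophores, where any shift would point to an optical artifact.

Suppression at 10 to 100 µM would support TRPM5, while a real sodium response with intervals excluding useful inhibition would justify dropping it. We can reasonably expect the top dose to have some effect of its own, though that is only a suspicion. We can be confident that the present design can't exclude TRPM5.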